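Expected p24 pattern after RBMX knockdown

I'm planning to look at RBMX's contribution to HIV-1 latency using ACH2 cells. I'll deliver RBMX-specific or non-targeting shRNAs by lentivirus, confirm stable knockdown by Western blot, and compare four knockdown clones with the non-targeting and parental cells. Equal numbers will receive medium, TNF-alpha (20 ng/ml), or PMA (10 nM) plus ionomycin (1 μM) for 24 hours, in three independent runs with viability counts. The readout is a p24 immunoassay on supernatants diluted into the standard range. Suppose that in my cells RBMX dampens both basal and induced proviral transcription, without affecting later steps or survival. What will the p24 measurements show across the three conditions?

If RBMX restrains transcription and leaves later steps alone, removing it should increase Gag production and p24 release. A misleading result despite good blots, viability and assay range would have to arise somewhere those checks cannot see.

The likeliest such step is cloning. ACH2 subclones can differ in spontaneous and induced output, and parental cells or a non-targeting pool would not reveal that spread. One unusual clone could mislead, but four would have to be shifted together against the true effect to hide it. That is unlikely unless the effect is small.

The shRNA vector is another candidate, since its particles contain p24. However, the vector does not normally encode Gag, and weeks of selection and expansion dilute the inoculum to negligible levels. The non-targeting cells also share that exposure.

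Finally, ACH2 has its own integration context and a TAR defect, so it may not represent other latent cells. That limits generalization, but cannot overturn a prediction about an effect stipulated to operate in these cells.

The knockdown clones should therefore release more p24 than both controls in all three conditions, with non-targeting and parental cells similar to each other. In medium, expect a rise above the low but usually measurable baseline. TNF-alpha and PMA plus ionomycin should raise p24 strongly in every line, with knockdown clones still highest. Fold induction over medium need not increase, because the baseline also rises, so compare dilution-corrected concentrations within each condition.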